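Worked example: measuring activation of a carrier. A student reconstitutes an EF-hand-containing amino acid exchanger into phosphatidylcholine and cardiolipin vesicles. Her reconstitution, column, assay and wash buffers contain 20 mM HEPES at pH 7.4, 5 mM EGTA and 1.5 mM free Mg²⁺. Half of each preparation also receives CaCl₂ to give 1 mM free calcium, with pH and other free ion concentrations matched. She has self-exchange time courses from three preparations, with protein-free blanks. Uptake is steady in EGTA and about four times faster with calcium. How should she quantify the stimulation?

Compare the initial rates directly and report their ratio as the stimulation by calcium.

Such a comparison can mislead when anionic vesicles sit in low-salt buffer with a chelator and no other divalent cation. The lipid headgroups then lack counter-charges, transport can fail, and adding calcium rescues even an unregulated protein. Here, however, 1.5 mM free magnesium was present from reconstitution onwards in both conditions. The vesicles never lost their divalent cations, so the ordinary analysis applies.

1. Subtract the protein-free blank from each measurement, matching the time point and buffer.
2. Convert the corrected counts to moles of substrate using the specific activity of the label, expressed as counts per minute per mole.
3. Plot uptake against time and fit the early, linear portion. Exchange slows as the label equilibrates, so late points would understate the difference between conditions.
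4. Measure the protein incorporated into each vesicle preparation, for example on a gel against known amounts of the purified carrier. Divide each slope by the moles of carrier in the sample to obtain a turnover rate.
5. For each preparation, calculate fold stimulation = rate with calcium / rate without calcium. Keep these values paired, since the two halves share a reconstitution.
6. Take the logarithm of each ratio, calculate the mean and its 95% confidence interval, and transform back. Use the three preparations as the replicates, because repeated samples from one tube are not independent.
7. Report both absolute rates, the ratio, the lipid composition and the free ion concentrations.

If the interval excludes one, the student can conclude that calcium stimulates exchange about fourfold under these conditions. Assigning that effect to the EF-hands is a further question, which she would address with a construct lacking them and a folded binding-site mutant. Her present measurements need no correction and no change of buffer.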